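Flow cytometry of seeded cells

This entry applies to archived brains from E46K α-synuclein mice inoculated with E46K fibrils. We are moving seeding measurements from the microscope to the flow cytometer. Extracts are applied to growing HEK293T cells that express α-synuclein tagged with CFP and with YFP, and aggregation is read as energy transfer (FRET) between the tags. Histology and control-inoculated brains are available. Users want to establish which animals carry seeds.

1. Put both E46K and A53T into full-length α-synuclein in each tagged construct. Matching with E46K alone can miss these seeds completely. Slow aggregates may be lost as cells divide, which no change of detector would fix. E46K is thought to provide compatibility, and A53T faster aggregation.

2. Pilot this pair beside the E46K-only pair on brain with confirmed inclusions. The evidence is limited and comes from imaging, and the explanation is untested. Recombinant fibrils cannot substitute, because reporter preferences can change in the animal.

3. Harvest after about four days and multiply the percentage of FRET-positive single cells by their median FRET intensity. This captures both the frequency and extent of aggregation.

4. Gate each line against its own control-inoculated samples, since baselines differ. Keep the line that best separates positives from controls.

5. Check negatives by phosphorylated α-synuclein staining and blots for insoluble total α-synuclein. Aggregates without signal suggest an unsuitable reporter.

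6. For positives, calculate injected mass × fraction of brain per well ÷ well volume. To exclude leftover inoculum, this must lie well below the detection limit from a fibril titration.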